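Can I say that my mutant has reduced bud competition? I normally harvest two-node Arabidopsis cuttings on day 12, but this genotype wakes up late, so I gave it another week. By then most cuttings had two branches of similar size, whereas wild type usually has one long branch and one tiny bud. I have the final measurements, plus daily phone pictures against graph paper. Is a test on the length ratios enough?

That extra week stands out. It gives a dominant branch time to finish growing and the bud it suppressed time to draw level, so equal branches could conceal strong competition. Measure your pictures and graph upper versus lower bud length for each cutting, connecting the dates. Count, per genotype, the lines that follow the diagonal, stay beside an axis, or start along an axis and then turn sharply inward. The last shape suggests inhibition and later release, especially if bud two started as bud one slowed. Claim reduced competition only if simultaneous, diagonal growth is more common in your mutant.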